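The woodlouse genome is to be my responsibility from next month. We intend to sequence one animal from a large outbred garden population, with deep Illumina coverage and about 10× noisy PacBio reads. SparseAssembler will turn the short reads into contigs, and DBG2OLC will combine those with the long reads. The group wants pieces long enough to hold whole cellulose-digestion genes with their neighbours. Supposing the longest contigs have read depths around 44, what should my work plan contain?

My main decision is which contigs go in. DBG2OLC uses them as anchors for overlapping the long reads, and supplying them all feels safest. Yet in the inbred, repeat-rich spider Stegodyphus dumicola, with about 9× PacBio reads, filtering contigs by depth and length makes the assembly longer and more contiguous while discarding roughly 40% of contig bases. I can't assume that a woodlouse behaves alike. If it does, using everything would leave my genes on needlessly short pieces, so I will compare inputs.

1. I'll plot depth against length to confirm where the long contigs cluster.
2. I'll prepare three sets: all contigs, those over 300 bp, and those over 300 bp within depth limits. My first limits will be 0.5 to 1.5 times the cluster's depth, which means 22 to 66 for a cluster at 44.
3. Because an outbred animal can have real contigs at half depth, I'll add a set with a lower floor, say 11.
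4. I'll run each set with identical settings, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, values tuned for the spider. Every run gets `LD 0` so that the compressed reads are recomputed. I can drop long reads under 1 kb throughout.
5. I'll compare total length and N50, the length at which pieces that long or longer hold half the assembly.
6. Duplication can inflate length and misjoins can inflate N50. I'll therefore polish any filtered winner and the unfiltered control with Pilon, using all quality-passed short reads, then compare conserved-gene completeness and duplication with BUSCO, along with short-read mapping.
7. Short reads can miss misjoins, so I'll also map the long reads and compare how often several break off together.

If filtering brings no gain or worsens those checks, I'll keep every contig. Otherwise I'll take the length cutoff alone if it does at least as well, and both filters if they win.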